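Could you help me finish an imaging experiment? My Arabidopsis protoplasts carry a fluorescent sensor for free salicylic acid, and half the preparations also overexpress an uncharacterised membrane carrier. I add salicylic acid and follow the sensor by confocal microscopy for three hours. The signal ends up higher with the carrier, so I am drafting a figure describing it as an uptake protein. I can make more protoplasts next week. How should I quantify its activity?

Pair the imaging with LC-MS before naming a direction. Arabidopsis stores salicylic acid as glucose conjugates, which your sensor misses. An exporter can shrink that store even while the free compound rises.

Feed equal numbers of control and carrier protoplasts, separate them from their medium, and freeze both fractions. Using standards, total the moles of salicylic acid and its conjugates in protoplasts (C) and medium (M). Confirm that C + M accounts for the dose, then compare C/(C + M). Your uptake interpretation holds if this rises and M falls. The opposite pattern supports export.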